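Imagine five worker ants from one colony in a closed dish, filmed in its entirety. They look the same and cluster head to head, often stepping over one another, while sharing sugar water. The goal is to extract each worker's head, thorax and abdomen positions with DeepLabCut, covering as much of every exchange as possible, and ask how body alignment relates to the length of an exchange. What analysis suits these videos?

Most people would first run multi-animal DeepLabCut and check how many reported points are right. But that mode drops keypoints when look-alikes cluster. With T true points, P predictions and C correct predictions,

C/T = (C/P) × (P/T).

Checking only C/P discards the factor that reflects omissions. The quantity to improve is therefore C/T.

A closed dish fixes the inventory: five ants with three landmarks give fifteen named points. These can be declared as fifteen body parts of one "animal", provided the image shows whose are whose. Hence, correct the multi-animal tracks for swaps and render two points per ant onto the video in distinguishing colors. Build a single-animal EfficientNet_b0 project with names like `violet_thorax`. Annotate by color, estimating obscured parts, and use rendered video for both training and prediction.

Every name now receives a coordinate, though that alone doesn't make it correct. In small groups of black mice this workflow raises C/T, sometimes with extra misplacements. For ants, check on hand-labeled clusters withheld from training. Adopt it if C/T rises and the misplaced points are tolerable for measuring alignment.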